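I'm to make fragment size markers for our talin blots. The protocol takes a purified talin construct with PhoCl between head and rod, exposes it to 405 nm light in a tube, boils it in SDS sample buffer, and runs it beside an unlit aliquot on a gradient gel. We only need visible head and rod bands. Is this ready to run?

A photocleavable insert in a load-bearing protein makes me pause, since illumination doesn't guarantee that a mechanical link gives way. In living cells, talin with PhoCl or PhoCl2c yields no collapse even under strong light, tension notwithstanding. For that purpose I'd choose AsLOV2(V416L)-Zdk2, which supports talin's function in the dark and opens with dim 458 nm pulses.

That failure is unexplained, but it concerns folded protein having to let go promptly inside a cell. My sample gets boiled in SDS. Violet light cuts the backbone of purified PhoCl, and denaturation separates whatever has been cut. Any uncut material just supplies a full-length marker.

The protocol can go ahead as written. I'll illuminate, boil, load both aliquots, and take the new bands in the lit lane as my markers.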